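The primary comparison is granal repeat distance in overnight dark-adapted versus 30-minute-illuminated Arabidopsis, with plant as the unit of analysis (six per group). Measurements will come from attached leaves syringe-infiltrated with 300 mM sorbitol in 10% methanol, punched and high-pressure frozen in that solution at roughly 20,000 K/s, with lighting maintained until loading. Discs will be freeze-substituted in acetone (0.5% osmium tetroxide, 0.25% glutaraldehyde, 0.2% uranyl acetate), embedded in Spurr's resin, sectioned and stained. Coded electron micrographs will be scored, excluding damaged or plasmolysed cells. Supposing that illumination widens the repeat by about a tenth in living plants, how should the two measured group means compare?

Let's draw two stacks, with an illustrative dark repeat of 17 nm and an illuminated one of 18.7 nm, and ask whether preparation treats them differently.

We start with methanol, which at roughly 2.5 M enters cells quickly. If it made thylakoids very leaky, the error wouldn't cancel, because only the illuminated group has a light-driven gradient to lose. But methanol partitions weakly into membranes, and erasing the difference would take substantial uncoupling during a brief exposure while light keeps driving proton pumping. A modest perturbation is more likely. Its rapid entry also means it exerts little sustained osmotic pull, while 300 mM sorbitol is roughly comparable to leaf sap.

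Next we consider the dark gap between loading and freezing, which again affects only one group. A delay of minutes could lose much of the swelling, but a prompt transfer takes seconds, and the structural change relaxes more slowly than the proton gradient. Freezing itself takes roughly ten milliseconds.

Finally, we have shrinkage during substitution and embedding. If both groups shrink by 5%, their ratio is unchanged. To lose the effect, we would need nearly 2 nm of extra collapse in the illuminated stacks alone, which is unlikely when water is replaced and structure stabilised at low temperature.

So we should expect the illuminated mean to exceed the dark mean by about a tenth, roughly 1.5–2 nm, perhaps slightly attenuated. We can proceed as planned, keeping infiltration and transfer brief and the dark leaves under a dim safelight.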